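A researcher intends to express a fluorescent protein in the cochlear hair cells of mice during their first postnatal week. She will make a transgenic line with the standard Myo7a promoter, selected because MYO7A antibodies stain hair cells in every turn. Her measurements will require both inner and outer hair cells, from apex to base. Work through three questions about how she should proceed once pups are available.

**1. Her essential step is to score inner and outer hair cells separately in each turn. How is this done?**

She images a few cochleae at the experimental age with fixed settings, after counterstaining for the hair cell marker MYO6. For each cell type in the apical, middle and basal turns, she divides fluorescent cells by MYO6-positive cells.

**2. Why is the MYO7A staining insufficient?**

It shows native protein, which can be present where a transgene is silent. In six-day-old Myo7a::Actin-GFP mice, the promoter works clearly in inner hair cells, while outer hair cell expression is weak apically, occasional in the middle and essentially absent basally. If her line follows suit, she will lose much of her intended sample.

**3. What should she do with the scores?**

Adequate expression in all her target cells means keeping the promoter. Dimness in both types means troubleshooting the construct and detection. If only outer cells fall short, she should try another driver, such as Pou4f3 regulatory elements, whose advantage is unproven. She repeats the scoring, checks onset, other cell types and hearing, and adopts it only if her targets are covered.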